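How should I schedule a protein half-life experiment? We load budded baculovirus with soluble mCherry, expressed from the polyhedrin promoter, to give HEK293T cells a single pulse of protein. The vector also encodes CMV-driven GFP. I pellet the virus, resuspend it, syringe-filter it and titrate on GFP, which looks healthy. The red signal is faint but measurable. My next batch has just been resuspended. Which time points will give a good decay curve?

Keep that new batch away from the syringe filter, because a decay fit needs a starting signal well above background. Filtering concentrated virus can remove much of its ability to deliver free protein while sparing the GFP titre. Envelope shearing is the suspected, unproven reason.

Aliquot this batch aseptically as it is, culture a sample, and remake it if anything grows. In future, filter only the clarified, dilute supernatant through 0.45 µm PVDF. Pellet it in sterile tubes at 80,000 × g for 90 minutes and resuspend gently in cold sterile PBS.

To see what your old routine cost, filter one spare aliquot and compare it with an untouched one at equal, non-saturating transducing units per cell. Less red at 4–8 hours with matching green at 24 hours indicates lost cargo.

For the decay curve, wash off the inoculum and locate the red peak, expected at 4–8 hours. Try sampling 0, 4, 8, 24 and 48 hours after that peak, then subtract background and correct for cell division before fitting.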